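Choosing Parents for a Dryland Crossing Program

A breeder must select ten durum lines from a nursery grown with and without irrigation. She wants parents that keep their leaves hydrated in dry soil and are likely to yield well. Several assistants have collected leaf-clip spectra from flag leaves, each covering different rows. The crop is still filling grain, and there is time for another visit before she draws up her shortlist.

Ranking the existing readings could reward the way each assistant held the clip. The lower face of a flag leaf reflects more at roughly 750–1170 nm and less at 1500–1740 nm. Both differences inflate the reflectance index (R860 − R1600)/(R860 + R1600), so lines scanned from beneath seem better hydrated. Yet the strong water bands at 1400 and 1900 nm are darker on top. The 1600 nm gap probably arises from structure or dry matter, and for some indices face outweighs irrigation.

1. Return and scan both faces of the same leaves in each regime, storing them separately. Leave readings of unknown orientation out of the ranking.
2. Graph mean lower-minus-upper reflectance by wavelength, and work out how each index's bands will shift it. Include pigment indices, which also tend to read higher underneath.
3. Fit face, regime and their interaction for every index, allowing for paired readings. Avoid subtracting a universal offset, since the near-infrared gap can fade in dry plots while the shortwave gaps remain.
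4. Rank on a measure that responds to regime but not to face. The leading candidate is equivalent water thickness, found by fitting the PROSPECT model to each spectrum. Indices using 1600 nm serve well on one fixed face. Normalization does not ensure freedom from bias, and 970 nm indices may miss drought in single leaves.
5. Match the face to the task. Upper-face indices tend to follow canopy indices more closely, whereas lower-face spectra may predict yield better. For yield, prefer canopy spectra if available.
6. Validate a subset against (fresh mass − dry mass)/area. Each leaf has a single true value, so a persistent gap between faces is estimation bias.

These patterns have limited support, and their causes are inferred without confirmation by weighing. Repeat the paired scans whenever the species, leaf position or growth stage changes.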